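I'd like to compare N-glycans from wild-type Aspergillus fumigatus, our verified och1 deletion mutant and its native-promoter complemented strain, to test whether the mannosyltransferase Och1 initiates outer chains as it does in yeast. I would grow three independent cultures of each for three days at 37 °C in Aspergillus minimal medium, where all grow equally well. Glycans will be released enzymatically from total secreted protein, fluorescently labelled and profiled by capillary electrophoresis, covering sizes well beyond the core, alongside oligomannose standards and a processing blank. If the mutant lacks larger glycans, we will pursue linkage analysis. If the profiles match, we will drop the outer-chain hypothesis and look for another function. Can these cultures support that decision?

If Och1 initiates outer chains and these cultures make them, I should see larger glycans in the wild type that vanish in the mutant and return on complementation. Equal growth argues against a sickness artefact, the complemented strain covers secondary mutations, and the blank covers reagent peaks. Larger species could carry galactofuranose instead of an outer chain, but linkage analysis would resolve that. The positive branch looks sound.

Matching profiles are harder. If Och1 does something else, all three strains should match. But they would also match if it does initiate outer chains and the wild-type sample simply contains none. The size range and standards show that I could resolve large glycans, without showing that the fungus supplies them.

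Could that plausibly happen? Baker's yeast extends its glycans routinely, whereas secreted Aspergillus proteins mostly carry small oligomannose structures. Extension could depend on the environment, and I am sampling just one minimal medium. Equal growth offers no reassurance, since I would also expect it if the pathway were idle. Three days also gives secreted mannosidases time to trim chains, and extended proteins might stay in the wall. None of this has been measured, and neither replication nor complementation helps if the wild type has nothing to lose.

So I could get three clean, identical profiles and abandon a correct hypothesis. A match counts against it only if the wild type has candidate outer chains that persist without Och1. Looking for those in one strain is cheaper than running nine cultures that may be uninterpretable.

These cultures alone cannot support dropping the hypothesis. I will first profile wild-type secreted and wall proteins from the planned medium and a contrasting rich medium, including an earlier harvest, then run the three-strain comparison wherever larger glycans appear. If they appear nowhere, I will record that outer chains were undetected under these conditions and leave Och1's role open.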